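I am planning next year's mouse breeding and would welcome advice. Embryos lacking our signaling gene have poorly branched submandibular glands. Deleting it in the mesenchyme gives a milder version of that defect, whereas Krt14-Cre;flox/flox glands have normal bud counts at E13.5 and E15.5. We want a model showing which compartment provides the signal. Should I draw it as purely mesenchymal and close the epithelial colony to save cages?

Keep the colony. A mesenchymal requirement does not exclude an epithelial one, and your normal glands may still contain epithelial cells making the signal. Even a well-established early driver can delete a particular allele poorly.

Your priority is to hybridize sections from both stages with a probe confined to the floxed exon and determine how much epithelial expression remains compared with controls. If much persists, consider breeding flox/null animals.

Also give cages to a second epithelial driver and its Cre-only controls. An inducible line is acceptable even if it acts later, because it may uncover what Krt14-Cre missed. Score the angles and normalized spacing of branches arising after induction, at several ages, and report the proportion of abnormal embryos. Should the lines disagree, compare how completely and where each deletes. Other groups' findings are mixed, so only those checks will tell you whether this applies to your glands.

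Until you have verified near-complete loss during branching, put a question mark over the epithelium and state only that Krt14-Cre;flox/flox glands showed no detectable defect at the two ages examined.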